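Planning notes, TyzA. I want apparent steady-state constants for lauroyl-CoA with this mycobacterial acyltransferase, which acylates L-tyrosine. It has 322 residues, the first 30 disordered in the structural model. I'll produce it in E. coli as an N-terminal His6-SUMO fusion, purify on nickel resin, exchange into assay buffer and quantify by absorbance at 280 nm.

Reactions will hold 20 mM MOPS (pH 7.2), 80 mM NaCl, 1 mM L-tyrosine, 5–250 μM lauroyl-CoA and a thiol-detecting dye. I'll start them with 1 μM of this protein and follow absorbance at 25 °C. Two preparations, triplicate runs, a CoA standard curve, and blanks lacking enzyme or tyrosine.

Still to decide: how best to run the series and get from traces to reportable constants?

My first thought is whether the retained His6-SUMO could distort the rates. It would have to block the active site or disturb folding, but it sits beyond 30 apparently disordered residues, which should act as a flexible tether. A substantial effect seems unlikely, so I needn't cleave it.

Substrate depletion deserves more attention. With 1 μM enzyme and 5 μM lauroyl-CoA, 10% conversion is only half a turnover. That matters if Km is in the low micromolar range or the traces bend during mixing. I'll check that halving the enzyme halves the rate at both ends of the series, which also tests whether the dye keeps up, and use less if needed.

I'll go ahead with about eight to ten roughly log-spaced concentrations, equilibrating the mixtures at 25 °C before adding enzyme. I'll take early linear slopes, subtract the matched tyrosine-free rate, which includes background and enzymatic hydrolysis, and convert using CoA standards in the same buffer. Then I'll fit each preparation to the Michaelis–Menten equation by nonlinear regression, calculating enzyme concentration from the whole fusion's extinction coefficient. I'll report apparent Km, kcat and kcat/Km with uncertainties for the fusion at 1 mM tyrosine, or only kcat/Km if saturation isn't approached.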